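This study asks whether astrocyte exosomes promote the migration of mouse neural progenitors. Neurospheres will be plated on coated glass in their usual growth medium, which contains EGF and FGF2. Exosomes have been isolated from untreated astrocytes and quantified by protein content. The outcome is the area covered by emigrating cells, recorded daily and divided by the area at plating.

Planned analysis. The progenitors' own exosomes and the growth factors could conceal a response to simple addition. We will therefore compare astrocyte exosomes with plain liposomes both in matched DMSO and under continuous GW4869, at a dose verified to lower vesicle release per cell without harming viability. The primary estimate is outgrowth with inhibitor and exosomes minus outgrowth with inhibitor and liposomes. Because masking is unproven in these cells, we will test the inhibitor-by-exosome interaction across independent cultures. Rescue alone will be interpreted as support for migration when endogenous secretion is reduced.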